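A quick look at spectra of enzymatically trimmed antitrypsin could suggest that its core fucose sugar has no bearing on elastase binding. In one variant it does, but only while the sugar chain retains its ends, which it probably repositions. A component can be present and still seem useless once its collaborators are gone.

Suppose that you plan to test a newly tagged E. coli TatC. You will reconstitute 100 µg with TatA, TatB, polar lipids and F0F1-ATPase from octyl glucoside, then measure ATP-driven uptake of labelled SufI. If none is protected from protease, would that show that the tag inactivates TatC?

This too tests one part in depleted surroundings. TatC resembles the fucose, and the glycolipid MPIase the missing chain ends. Without it even untagged TatC fails, so you might discard a sound construct. MPIase must be supplied separately, even if you switch to extracts of active membranes.

1. Reconstitute tagged and untagged TatC side by side.
2. Prepare liposomes with MPIase and dioleoylglycerol, each at 25% of phospholipid.
3. Combine four parts proteoliposomes with one part of these, giving 5% each.
4. Freeze, thaw and sonicate three times, then extrude through 0.4 µm pores.
5. Run the assay and compare protease-protected precursor, as the signal peptide may remain uncut.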